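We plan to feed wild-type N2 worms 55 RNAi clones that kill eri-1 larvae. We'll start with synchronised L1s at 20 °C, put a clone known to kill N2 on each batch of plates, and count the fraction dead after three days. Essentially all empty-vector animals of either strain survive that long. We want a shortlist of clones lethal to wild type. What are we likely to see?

Most people would ask about poorly inducing plates, but your positive control would expose those. The other thing to consider is that you're exporting results from a hypersensitive background to a normal one. That can alter the severity and the location of a perturbation, which may be why a few eri-1 hits for dye uptake swing the opposite way in wild type.

For such a swing to appear, though, the measurement needs room on both sides of its control. Yours starts at essentially no deaths, and no knockdown can push it lower. Whatever a gene does in N2, a hit that fails to transfer will just leave living worms.

So the conventional expectation holds. Some clones will remain lethal, many will kill a smaller fraction, and some will do nothing visible. Run the assay as planned, test for increased death over empty vector, and shortlist the clones that kill reproducibly.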